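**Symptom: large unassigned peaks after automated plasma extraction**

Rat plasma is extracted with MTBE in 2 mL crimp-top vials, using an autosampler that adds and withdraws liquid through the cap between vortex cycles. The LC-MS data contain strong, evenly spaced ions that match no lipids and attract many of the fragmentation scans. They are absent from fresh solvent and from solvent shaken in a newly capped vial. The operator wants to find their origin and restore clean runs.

**Likely cause:** A spacing of 74.019 Da indicates polysiloxanes. If the septa are PTFE/silicone, repeated needle entries have probably torn the facing, allowing MTBE to leach the backing. Shaking a newly capped vial wrongly clears the cap of blame, because its facing is still whole.

**Remedy:**

1. Replace the extraction septa with single-layer PTFE discs. This is the decisive change, and it should remove about 99% or more of the polysiloxane signal. Do not rely on pre-slit septa, which also expose silicone.
2. Install a conical needle with a side port (style 5). A blunt style 3 needle sometimes cores the discs, blocking the syringe or shedding debris.
3. Allow for the unsealed holes by adding labeled internal standards before extraction, chilling queued vials to about 4°C and working promptly.

**Verification:** The improvement may depend on supplier, solvent and puncture count, so compare old and new closures using blanks given the full piercing and vortexing routine. Weigh punctured vials before and after the longest delay, then recheck recovery, linearity, precision and carryover. Ordinary injection vials can keep their PTFE/silicone septa.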